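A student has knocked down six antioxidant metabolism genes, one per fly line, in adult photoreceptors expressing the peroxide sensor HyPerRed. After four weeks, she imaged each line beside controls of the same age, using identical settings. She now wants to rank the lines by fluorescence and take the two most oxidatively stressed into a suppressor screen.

**1. What produces the brightness in these images?**

Brightness depends on both sensor oxidation and the amount of working sensor. Weeks of disrupted redox metabolism can extinguish the sensor beyond the fading caused by age. A badly stressed line could therefore rank last, despite matched ages and settings.

**2. What must she establish before ranking?**

Every genotype must be brighter than sensorless tissue and still respond at four weeks. She can try 600 µM peroxide followed by 10 mM pyruvate, adapting these conditions from permeabilized larval tissue. Dark samples are counted per line and reported as unmeasurable. If any line fails, she needs an earlier age at which all pass.

**3. Should a dark line go straight into the screen?**

No. Evidence for this fading is limited and its cause is unproven, so darkness cannot score stress. She should stain fixed four-week siblings for the lipid oxidation product 4-hydroxynonenal and divide by N-cadherin staining in a defined region. She can then choose lines by oxidative damage, whether or not their sensors survived.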